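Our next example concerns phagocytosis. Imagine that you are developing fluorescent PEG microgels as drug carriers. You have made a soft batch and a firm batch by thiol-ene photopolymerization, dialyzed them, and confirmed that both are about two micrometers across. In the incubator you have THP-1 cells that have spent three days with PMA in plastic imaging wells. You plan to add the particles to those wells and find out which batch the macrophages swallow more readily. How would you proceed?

Add equal numbers of the finished particles to the macrophages right where they are, once you have washed away the PMA. Matching the dose matters most, because a cell that meets more particles has more chances to eat.

Now, hearing THP-1 and photopolymerized PEG together, you may wonder whether we differentiated too early. That worry belongs to experiments where the gel is cured around the cells. There, macrophages lifted from plastic can die under conditions that monocytes withstand, perhaps from radical damage, so you would embed monocytes and then give 200 nM PMA for 72 hours. Not every lab finds this, and you would check it with a live/dead stain in your own gel.

But look at when our chemistry happened. These particles were polymerized and dialyzed before they met a cell, so we have no reason to change the order. Incubate both batches for the same time, rinse off free particles, and stain the cell membranes. Then take confocal stacks to distinguish swallowed particles from those stuck outside, and report internalized particles per live cell.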